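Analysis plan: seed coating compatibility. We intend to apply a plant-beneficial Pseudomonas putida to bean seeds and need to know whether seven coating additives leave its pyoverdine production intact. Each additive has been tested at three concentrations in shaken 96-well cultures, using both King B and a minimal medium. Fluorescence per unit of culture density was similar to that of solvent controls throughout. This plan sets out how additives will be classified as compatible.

The usual first step would be to pool both media and pass every additive that matches its control. However, all these cultures grew in wells, where restricted oxygen may hold production down and conceal inhibition. Classification will therefore require a flask retest.

All seven additives will be tested at their highest screened concentration that permits normal growth, in 5 mL of minimal medium per 50 mL Erlenmeyer at 180 rpm. Parallel plates will share the inoculum, medium, solvent and temperature. Each format will have its own solvent controls and three biological replicates, harvested at comparable growth phases.

The endpoint will be supernatant fluorescence, corrected with additive-only blanks and divided by density. We will estimate the treated-to-control ratio and its confidence interval within each format. An additive passes only if both intervals lie inside our chosen margin of 0.85 to 1.15. Where formats disagree, we will report both and run a dose series in the responsive one.

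Evidence for such masking is limited, and this comparison will show whether it applies to our P. putida.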